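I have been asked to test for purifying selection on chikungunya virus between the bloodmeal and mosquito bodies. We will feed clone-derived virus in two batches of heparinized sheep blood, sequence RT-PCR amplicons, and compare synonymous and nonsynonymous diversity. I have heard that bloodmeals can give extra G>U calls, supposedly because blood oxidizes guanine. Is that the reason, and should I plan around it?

I should plan around it, because it does happen in this system. An affected batch gives roughly three to five times as many variant calls, and most of the extras are rare G>U changes. Day-twelve bodies lack that excess, so I could mistake its disappearance for selection.

I can't say oxidation is the reason. The calls probably come from sample handling, but damage or miscopying during extraction, storage or RT-PCR fits just as well. Choosing enzymatic fragmentation won't protect me, since the excess occurs with it.

I need a check that works whatever the cause. I'll subsample both meals and the bodies sequenced with them to equal depth, then calculate the frequency of each of the twelve substitution types before excluding any. If G>U is comparably low everywhere, my baselines stand.

If it stands out in one meal, I'll try the unaffected meal from the same stock, though that substitution hasn't been validated. Should both be affected, I'll put the stock through the same check. The substitution table goes first in my analysis, and the selection test waits for it.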